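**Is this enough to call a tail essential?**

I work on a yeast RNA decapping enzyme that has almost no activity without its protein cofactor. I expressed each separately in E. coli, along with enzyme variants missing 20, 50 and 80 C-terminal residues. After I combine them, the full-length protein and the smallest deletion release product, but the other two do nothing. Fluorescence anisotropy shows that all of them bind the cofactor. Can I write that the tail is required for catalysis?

The same truncated enzyme can be dead when mixed with its partner and active when expressed alongside it. The likely reason is that the partner covers a sticky surface and prevents aggregation. An enzyme with its tail may recruit the partner and recover later, whereas a tailless one may need protection as it is made. Binding can survive this damage, so your anisotropy data and working full-length control do not justify the claim.

**You need to co-express the truncations themselves.**

1. Put each variant, including full length, in a dual-expression vector with the cofactor. Tag the enzyme's N-terminus.
2. Purify through that tag, then gel filter and discard aggregates. If you see several stoichiometries, resolve them by ion exchange and check their masses by light scattering if you can.
3. Quantify both proteins on a calibrated gel. Assay at equal enzyme concentration, adding free cofactor until the rate stops rising, since dilute complexes can dissociate.
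4. Under identical conditions, assay separately purified variants with and without saturating cofactor.
5. Check for contaminating activity using cofactor alone and a co-expressed catalytically dead mutant.
6. Divide each initial rate per enzyme by the full-length value from the same route. Measure substrate kinetics for everything active.

If a deletion works both ways, that stretch is dispensable in vitro. If it works only after co-expression, the stretch is unnecessary for catalysis and probably assists assembly or recovery from aggregation. Failure both ways supports your claim, provided you obtained a soluble, unaggregated complex. If no cofactor co-purifies, suspect binding or folding.

The evidence for this effect is narrow, rescue may be partial, and the chaperone explanation is inferred. You can test it by slowly heating enzyme with zero to two equivalents of cofactor while following light scattering. The cofactor should delay aggregation, and an unrelated protein should not. A tail that is dispensable in your assay could still matter in cells.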